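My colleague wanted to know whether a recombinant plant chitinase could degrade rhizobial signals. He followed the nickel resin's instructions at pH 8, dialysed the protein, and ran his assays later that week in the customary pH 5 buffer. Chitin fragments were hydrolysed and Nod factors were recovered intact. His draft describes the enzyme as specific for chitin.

The claim is premature, as this workflow can leave a capable enzyme looking inert towards Nod factors while it still cuts chitin. I would ask for a new batch extracted at pH 7.5, assuming a pI around 9. He should mix it one to one with glycerol the moment it elutes, neutralise it, and test it straight away at pH 7, letting dilution lower the imidazole instead of dialysing. That combination is proven for only one chitinase, so if cleavage remains absent he should vary assay pH, enzyme concentration and Nod factor structure.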